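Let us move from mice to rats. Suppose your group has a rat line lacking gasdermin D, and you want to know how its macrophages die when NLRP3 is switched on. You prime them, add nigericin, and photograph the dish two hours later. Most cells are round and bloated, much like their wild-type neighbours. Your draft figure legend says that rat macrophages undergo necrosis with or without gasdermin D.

That legend may be wrong. In mouse macrophages lacking gasdermin D, nigericin can produce this appearance while the apoptotic caspases are fully at work. It is an ionophore, so we suspect an osmotic effect of its own. When shape is your evidence, use 5 mM ATP, which lets those mouse cells shrink and break apart.

Could you just count cells that light up with a caspase-3/7 reporter? No, because pyroptotic cells light up too. You must ask when. Load the reporter and propidium iodide two hours ahead, film every few minutes, and subtract each cell's reporter onset time from its dye entry time. Wild-type cells show you what simultaneous looks like. A fragmenting cell with a clearly longer delay is apoptotic, a swelling cell with simultaneous signals is lytic, and conflicting cases stay ambiguous.

ATP causes blebbing itself, so disregard temporary blebs and include an NLRP3-inhibited dish. And since findings vary among laboratories, and rats may differ from mice, first test both triggers against blots for cleaved caspase-3 and caspase-8.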